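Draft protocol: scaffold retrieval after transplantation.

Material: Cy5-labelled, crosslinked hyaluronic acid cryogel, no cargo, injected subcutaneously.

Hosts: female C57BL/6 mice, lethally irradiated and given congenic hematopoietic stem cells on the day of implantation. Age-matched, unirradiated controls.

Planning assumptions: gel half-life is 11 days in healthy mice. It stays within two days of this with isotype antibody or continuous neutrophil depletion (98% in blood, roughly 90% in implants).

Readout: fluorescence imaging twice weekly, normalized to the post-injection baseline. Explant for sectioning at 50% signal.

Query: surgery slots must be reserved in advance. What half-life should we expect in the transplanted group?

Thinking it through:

The neutrophil result makes it tempting to book around day 11, since irradiation causes neutropenia and removing neutrophils barely changed the half-life. But that only shows the gel degrades normally when one population is greatly reduced. Monocytes and macrophages were still available, as were roughly a tenth of the implant neutrophils, and together they could have been enough.

Crosslinked hyaluronic acid hydrolyses slowly on its own, so an 11-day half-life probably reflects enzymes and oxidants from infiltrating cells. Lethal irradiation cuts off the supply of neutrophils and monocytes together, just when a new, empty scaffold needs to recruit them. Resident skin macrophages and fibroblasts survive irradiation better, but I doubt they would replace that influx. Radiation injury could add some oxidative damage, although I wouldn't expect it to match sustained attack from cells inside the gel.

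The timing should then depend on engraftment. Purified stem cells generally take around two to three weeks to restore useful myeloid numbers, and your gel has no cargo to speed that up. I'd expect a plateau or shallow decline over that period, followed by something closer to the normal rate of loss. Adding roughly 11 days to the lag, and allowing for a little early degradation, puts the halfway point near four weeks. Cy5 bleaching should be small with twice-weekly imaging, so it is unlikely to bring that forward much.

My planning estimate is therefore about 30 days to 50% signal in the transplanted group, with a plausible range of three to five weeks. I'm fairly sure of a substantial delay, and less sure of its length. Keep the controls near day 11, reserve transplant slots around days 28 to 32 with a fallback the following week, and let the imaging curve determine which you use.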